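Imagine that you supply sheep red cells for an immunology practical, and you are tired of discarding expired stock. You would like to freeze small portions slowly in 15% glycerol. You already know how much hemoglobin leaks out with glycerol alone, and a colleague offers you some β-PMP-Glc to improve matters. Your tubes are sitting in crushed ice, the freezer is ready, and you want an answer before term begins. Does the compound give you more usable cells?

The decision that matters most comes before anything freezes. You might reason that a compound which restrains ice growth only has to be present when ice forms. But with red cells, 110 mM of this glucoside, added cold or at the last moment, can cost you ten to twenty points relative to plain glycerol. Allow five to ten minutes at room temperature and you can gain about that much.

Why? Possibly glycerol gets inside readily while the glucoside lags behind and draws water out. That is only a hypothesis. The timing evidence is slim, too, and sheep cells may behave differently, so you will find their window yourselves.

First, take ten minutes at room temperature as your starting point. Around it, set up zero, five, ten and thirty minutes, warm and iced. Give each a partner without additive, and offset the starts so the exposures are exact.

Second, try lower and higher doses. Please do not assume that half as much gives half the protection. It can be worse than adding none, and so can double.

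Third, start the ice at −5°C and wait five minutes. Cool one degree per minute to −40 or −50°C, then move to −80°C. If you move early, faster freezing flatters your control. Thaw a few spare tubes before the move to learn whether the injury has already happened.

Fourth, thaw at 37°C. Divide supernatant hemoglobin by total hemoglobin and multiply by one minus the hematocrit fraction. Subtract that from one and multiply by a hundred. You now have percent integrity.

Fifth, pick your winner from those thawed samples, since neither healthy unfrozen cells nor small ice crystals guarantee survival.

Finally, measure methemoglobin. A cell can keep its membrane while nearly all its hemoglobin oxidizes, and your integrity figure will never tell you.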